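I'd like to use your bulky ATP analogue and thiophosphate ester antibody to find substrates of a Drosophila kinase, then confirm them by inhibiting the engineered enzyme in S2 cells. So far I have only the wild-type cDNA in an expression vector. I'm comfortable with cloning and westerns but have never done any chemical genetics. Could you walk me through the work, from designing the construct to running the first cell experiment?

First make a gatekeeper mutant and check that it's active, since both labelling and inhibition depend on that enlarged pocket.

- Find the gatekeeper by alignment with Src (Thr338 in chicken). Make tagged glycine and alanine versions, plus wild-type and kinase-dead controls.
- Express them in S2 cells, immunoprecipitate, and test activity with ATP-gamma-S and its bulky analogues. Use equal amounts of kinase and a separate substrate, such as myelin basic protein, because gatekeeper mutants can still autophosphorylate after losing activity towards substrates. Choose a pairing that works with the mutant but barely with wild type.
- Label lysate for 30 minutes at room temperature, starting with 10 mM magnesium chloride, 250 µM bulky analogue, and 200 µM ATP plus 3 mM GTP to reduce background. The analogue won't enter intact cells.
- Stop with excess EDTA, alkylate with 2.5 mM p-nitrobenzyl mesylate for an hour, and blot. The antibody needs this alkylation, so minimise DTT, which consumes the reagent.
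- Scale up, desalt away the alkylator, and immunoprecipitate for mass spectrometry, running wild type alongside.

For the first cell experiment, deplete the endogenous kinase for about four days with dsRNA against a UTR absent from your construct, or it will mask inhibition. Treat cells expressing mutant or wild type with DMSO or 0.1 to 10 µM 1-NA-PP1 or 1-NM-PP1 for an hour. A real substrate should lose phosphorylation only in mutant cells, which you can follow on Phos-tag gels.

If both mutants are inactive, try a cysteine gatekeeper or second-site suppressor mutations.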